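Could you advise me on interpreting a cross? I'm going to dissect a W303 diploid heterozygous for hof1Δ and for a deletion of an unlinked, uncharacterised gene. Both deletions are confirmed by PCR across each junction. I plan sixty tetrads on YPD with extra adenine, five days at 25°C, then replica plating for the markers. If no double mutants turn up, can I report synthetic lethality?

A misplaced cassette would be most people's first worry, but your junction PCRs dispose of that. I'm more concerned that you would be explaining an absence under a single growth condition, which you assume to be harmless because it is cool and nourishing. How much warmth a sick mutant can bear may depend on what it is growing on. If the condition already kills one single mutant, the double will be missing whether or not the genes interact.

That is your position. W303 hof1Δ spores don't survive on YPD at 25°C, and extra adenine doesn't save them. Nobody knows why. You would lose the hof1Δ singles along with the doubles, and could end up crediting your second gene with deaths in which it had no part.

At the same temperature, most hof1Δ spores do grow on synthetic glucose medium, so dissect straight onto that. Per litre, use 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements, including adenine, tryptophan, leucine, histidine and uracil. Keep the plates nonselective, and allow roughly four to seven days at 25°C, since the mutants will be small. Make your replica plates from synthetic medium as well. Then check that hof1Δ singles approach wild-type numbers. If they do, and the other single is recovered but the double is still absent, you can report synthetic lethality under those conditions.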